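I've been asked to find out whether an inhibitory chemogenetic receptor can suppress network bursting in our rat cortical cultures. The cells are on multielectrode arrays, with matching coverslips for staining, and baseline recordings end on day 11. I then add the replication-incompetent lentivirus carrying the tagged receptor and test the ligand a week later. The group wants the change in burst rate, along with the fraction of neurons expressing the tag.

Ordinarily I'd just add vector, but the hyaluronan coating these maturing neurons probably shields some from it. Those cells could keep bursting and make the receptor look weak.

So I'll put freshly made hyaluronidase in with the vector, at 30 U/mL final, and leave both for at least two days. That should reach more neurons without noticeably costing survival. Control-vector arrays get it too. Digestion could itself alter firing, so I'll compare activity and tag counts with undigested sisters, and fall back to 10 U/mL or none if bursting changes.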